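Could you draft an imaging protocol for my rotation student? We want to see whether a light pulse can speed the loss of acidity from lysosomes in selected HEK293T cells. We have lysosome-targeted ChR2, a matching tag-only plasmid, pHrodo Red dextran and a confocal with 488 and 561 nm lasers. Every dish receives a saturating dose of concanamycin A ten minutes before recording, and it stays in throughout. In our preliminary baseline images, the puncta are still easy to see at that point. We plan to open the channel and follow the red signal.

Your plan is suitable, and ChR2 should raise the pH here. It gives the opposite result when V-ATPase is active, in which case you would choose NpHR3.0 with 594 nm light. Concanamycin A blocks that pump, so opening a proton-conducting channel should simply let residual acidity drain away.

1. Transfect one set of dishes with lysosomal ChR2 and another with the tag-only plasmid. Check that the tag does not contaminate the red channel.

2. Load both sets with 10 µg/ml pHrodo Red dextran for six hours, then chase for one hour in dye-free medium. This reporter suits the experiment because you can image it without blue light, whereas imaging pHluorin would activate the channel.

3. Add concanamycin A as planned. Keep the interval before recording constant, since the gradient gradually runs down once pumping stops.

4. Record a baseline at 561 nm, long enough to see the drift, with the 488 nm laser off.

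5. Stimulate the chosen cells at 488 nm and follow the red signal for several minutes. Give the tag-only cells identical illumination.

6. Find the lowest stimulation power that produces a clear response without changing the control's drift, and keep that setting for all dishes.

7. Subtract background from the lysosomal fluorescence and divide by the prestimulation value to obtain F/F0. Repeat with independent transfections.

8. Compare the two groups over the same interval. Extra dimming in the ChR2 cells means faster alkalinisation. If neither group responds, check expression and whether enough acidity remained at the start.

The size of the response will depend on that remaining gradient, so let a pilot dish guide the timing. Calibrate the dye if you want pH units, and state the drug treatment alongside the result.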